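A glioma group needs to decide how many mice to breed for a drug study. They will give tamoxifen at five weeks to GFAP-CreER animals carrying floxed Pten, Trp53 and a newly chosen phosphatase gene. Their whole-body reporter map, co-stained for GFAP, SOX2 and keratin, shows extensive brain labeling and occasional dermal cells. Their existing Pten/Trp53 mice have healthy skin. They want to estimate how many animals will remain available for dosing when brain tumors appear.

None of these co-stains identifies endothelium, so the map leaves a possible cause of early losses unmeasured.

Suppose skin contains M endothelial cells, a fraction f recombines, and each recombined cell forms a tumor with probability p. Assuming independence, the chance of at least one tumor is about 1 − exp(−Mfp). Because M is huge, a small f can suffice. Healthy Pten/Trp53 skin shows only that the product is small for that genotype. Another deletion can raise p: with one GFAP-CreER line, additional Ptpn12 loss makes angiosarcoma almost universal.

It follows that f must be measured directly. Stain induced and uninduced reporter tissues for CD31, especially head, limb and perianal skin. Select vessels first, confirm reporter within their lining by confocal imaging, and divide double-positive cells by the N endothelial cells examined across sections and mice. The chance of finding none is about exp(−Nf), which equals 5% at f = 3/N. Excluding 0.1% therefore takes about 3,000 cells.

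Labeling cannot reveal p. If endothelium is labeled, monitor a pilot cohort for dark skin lesions before fixing breeding numbers.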